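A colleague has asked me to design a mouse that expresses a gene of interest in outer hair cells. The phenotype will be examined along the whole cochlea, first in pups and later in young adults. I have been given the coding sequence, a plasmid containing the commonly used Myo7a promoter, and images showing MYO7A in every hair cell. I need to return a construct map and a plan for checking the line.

The decision that matters is the promoter, and I should not use this one. Those images show several isoforms added together, while the fragment reproduces the canonical isoform alone. I would get strong inner hair cells, weak apical outer hair cells, scattered middle ones and practically nothing in the basal outer rows. The endogenous isoform keeps that gradient as mice mature, so waiting, adding insulators or screening more founders is unlikely to help. The reporter evidence is thin, but it agrees with the native isoform's distribution, and anyone with such a reporter can check the basal turn.

My plan has five steps.

1. I will agree on the exact target with my colleague, specifying outer hair cells, every turn and both ages.

2. For any candidate promoter, I will map the gene's transcription starts, find which transcript the fragment represents, and look for reporter data on that very fragment. The other MYO7A isoform probably starts roughly 10 kb downstream, but I cannot treat that unvalidated region as a ready substitute.

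3. I will draw the map as CAG, loxP-flanked stop cassette, coding sequence and polyA, in that order. Crossing to Atoh1-Cre or Gfi1-Cre should remove the stop early in hair cells and leave CAG driving the gene. If we need direct expression, Pou4f3 or Myo15 elements are candidates. These choices rest on general practice and need testing in our animals.

4. I will compare driver onset with our earliest time point. Myo15-Cre comes on at about day 4, and prestin drivers are also postnatal, so either could be too late for the pups.

5. At both ages, I will image apex, middle and base under identical settings, keeping inner and outer hair cell scores separate. I will report the percentage positive and transgene intensity divided by MYO6 intensity, since MYO6 holds steady along the cochlea. I will accept the line only when outer hair cells express in every turn.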